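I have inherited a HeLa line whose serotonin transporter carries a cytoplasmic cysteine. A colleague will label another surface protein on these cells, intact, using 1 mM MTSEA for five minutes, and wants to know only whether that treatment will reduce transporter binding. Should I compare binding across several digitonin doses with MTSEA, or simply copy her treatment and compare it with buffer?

A reagent outside and a residue inside is a recipe for understated effects, since barriers leave targets untouched. Gently isolated leaf hairs stay pale in a brief pectin stain, probably because dye enters them slowly. Likewise, the membrane restricts MTSEA, so weak inhibition cannot show that modified transporters still bind.

That may well happen here, but I am making no claim about modified transporters. Her cells will have the same membrane as mine, and any protection it gives belongs in the answer.

I will copy her treatment without detergent, wash, and measure fluoxetine-sensitive ASP+ binding against buffer-treated cells. If binding is unchanged, I can tell her that this exposure spares it.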